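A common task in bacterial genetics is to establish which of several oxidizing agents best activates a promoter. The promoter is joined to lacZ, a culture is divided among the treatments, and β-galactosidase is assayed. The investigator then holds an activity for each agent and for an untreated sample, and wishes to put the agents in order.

Rank oxidants by transcript abundance, measured by quantitative RT-PCR against a stable reference. Each agent may damage β-galactosidase to a different extent, understating induction in ways that survival, solvent and promoterless controls miss. Because this damage is sparsely documented, test every dose twice. First, incubate LacZ-containing extract with oxidant or solvent for the full exposure, withholding reductant until the assay. Second, treat cells carrying an unregulated fusion, and look for activity falling relative to lacZ mRNA. Trust enzyme measurements only where neither test shows a loss exceeding replicate variation.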